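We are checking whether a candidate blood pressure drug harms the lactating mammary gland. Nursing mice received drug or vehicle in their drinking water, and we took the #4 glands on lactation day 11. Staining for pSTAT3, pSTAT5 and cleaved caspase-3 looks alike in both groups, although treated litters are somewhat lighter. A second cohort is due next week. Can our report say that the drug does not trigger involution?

You can say only that involution was not detected in #4. Gland pairs can regress independently, so thoracic #3 may be involuting while the same dam's #4 has normal markers. The pups depend on all the pairs.

Next week, record which teats are suckled and collect both #3 and #4 from every dam. Keep them separate and compare drug with vehicle at each position, counting dams as replicates. Look for alveolar loss with raised pSTAT3 and cleaved caspase-3 and reduced pSTAT5. Evidence for regional involution is thin, so let your own sections decide.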